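A bare plastic coverslip can come out of a well cloudy with bacteria. With the oral species Porphyromonas gingivalis, a heavy inoculum may leave little attached film, while a light one establishes well. The cause is unknown, but the pattern is widespread: a bigger push can give plenty of growth and little of the form you need.

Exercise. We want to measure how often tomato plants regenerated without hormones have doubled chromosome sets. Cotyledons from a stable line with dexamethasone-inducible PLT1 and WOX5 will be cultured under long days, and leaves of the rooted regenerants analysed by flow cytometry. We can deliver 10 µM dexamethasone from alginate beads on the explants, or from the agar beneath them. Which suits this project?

Solution. One route pushes much harder, so ask whether the extra growth will be usable. Inducer in the agar corresponds to the heavy inoculum, a mass of early embryos to the cloudy broth, and rooted plants to the attached film. No shared mechanism is implied, but these lines do overshoot. On dosed agar their many structures halt at the globular stage, leaving no leaves to analyse.

The bacterial remedy is dilution, but weaker medium is untested in these lines. What is known to work is the bead, which yields fewer embryos that can go on to form plants. Equilibrate 10 µl alginate beads in liquid medium, load them with 10 µM dexamethasone, and place one on each cotyledon's upper surface over inducer-free agar. Transfer cotyledonary embryos to plain medium, and budget roughly eleven weeks from induction to shoots.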